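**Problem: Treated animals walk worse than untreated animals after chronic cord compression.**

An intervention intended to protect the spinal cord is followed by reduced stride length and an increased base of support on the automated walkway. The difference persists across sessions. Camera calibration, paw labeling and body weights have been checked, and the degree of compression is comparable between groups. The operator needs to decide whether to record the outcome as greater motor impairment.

**Possible cause:** The intervention may spare motor capacity yet increase pain. Guarding resembles weakness on a walkway and can reverse the group order.

**Action:** Add von Frey and tail flick tests to gait sessions, including for shams. At the endpoint, measure swimming speed, which involves little paw loading, and accelerating rotarod time. Withhold rotarod training until then, as the exercise could be therapeutic.

**Interpretation:** Express performance relative to matched shams. Better performance with hypersensitivity points to guarding, whereas poorer performance on both tasks supports a real motor deficit. Report gait and pain separately.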